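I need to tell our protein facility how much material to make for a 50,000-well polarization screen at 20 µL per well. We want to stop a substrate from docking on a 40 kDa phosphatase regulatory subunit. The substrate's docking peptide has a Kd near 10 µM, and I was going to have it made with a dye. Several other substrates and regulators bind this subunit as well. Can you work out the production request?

Choose the tracer before ordering protein, because its affinity sets the quantity. Look among the other partners for shared docking residues or sensitivity to the same pocket mutations. Label the tightest one likely to stay soluble, preserving proven fragment boundaries, and order your substrate peptide unlabeled. Labeling yours risks insolubility and commits you to protein concentrations that make inhibitors look weaker.

Check tracer solubility and measure Kd. With half the tracer bound, total protein is P = Kd + L/2, where L is total tracer. Your wells hold one liter altogether, so a 10 µM Kd demands about 400 mg. If a substitute had a Kd of 0.5 µM, using it at 50 nM would require about 21 mg, plus dispensing losses.

Before committing, titrate unlabeled substrate peptide to about 200 µM and require a sigmoidal fall toward free-tracer polarization. Repeat this control in plates with DMSO. Reserve protein for substrate pull-downs to confirm hits, and accept that substrate-selective compounds may be missed. If no partner competes, test direct labeling and budget for the larger amount.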